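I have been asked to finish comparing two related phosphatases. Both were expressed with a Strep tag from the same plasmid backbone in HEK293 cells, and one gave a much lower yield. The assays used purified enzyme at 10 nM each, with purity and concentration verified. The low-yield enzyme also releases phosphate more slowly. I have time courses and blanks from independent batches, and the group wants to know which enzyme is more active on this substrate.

Could the backbone be misleading me? A vector can suppress one coding sequence much more than its relative, so I would need a second vector with a different 5′ untranslated region before calling the low yield intrinsic. Unequal expression would also distort rates measured in lysates. But these reactions contain equal concentrations of purified enzyme, so expression no longer sets the amount assayed. I will subtract the blanks, fit initial rates, divide by enzyme concentration and compare across batches as usual. This question needs no new constructs.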